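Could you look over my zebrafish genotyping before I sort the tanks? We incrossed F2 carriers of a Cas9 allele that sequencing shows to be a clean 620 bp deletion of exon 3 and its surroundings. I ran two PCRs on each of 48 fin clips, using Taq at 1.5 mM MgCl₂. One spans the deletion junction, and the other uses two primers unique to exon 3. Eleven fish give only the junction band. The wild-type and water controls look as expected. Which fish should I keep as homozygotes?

Keep those eleven, and keep your PCR conditions too.

A band from a wild-type primer can mislead when the mutant allele differs by only a few bases. Most of the binding site survives, and Taq at 1.5 mM MgCl₂ may extend the mismatched primer. That calls for testing hotter annealing and roughly 0.8–1.0 mM magnesium on known mutants, since labs differ on which works. Your deletion, however, removes both exon primer sites entirely, so the mutant chromosome offers no near match to extend.

Score the fish in the usual way:

1. Call a fish with only the exon band wild type.
2. Call a fish with both bands heterozygous.
3. Call a fish with only the junction band homozygous. That band also shows that its DNA can be amplified.
4. Extract fresh DNA from any fish with neither band.

Eleven of 48 is close to the quarter expected from an incross. Include a known carrier on each plate as a routine check, and go ahead with sorting.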